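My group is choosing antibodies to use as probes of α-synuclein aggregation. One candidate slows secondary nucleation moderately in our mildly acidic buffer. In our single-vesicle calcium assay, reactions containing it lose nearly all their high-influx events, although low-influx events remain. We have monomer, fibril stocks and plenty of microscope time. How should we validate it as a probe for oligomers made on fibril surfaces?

Start with the mismatch between moderate slowing and nearly total loss of activity. Your antibody may be neutralising the high-influx species, wherever they originate. They could be primary products, with the low-influx species being the ones made on fibrils.

Resolve the influx histograms into two populations, and follow each through the whole reaction at several monomer concentrations. Match treated and control samples by their own half-times. Then ask three questions of each population. Does it rise as fibril mass grows? Does it dominate when about 2% seeds largely remove the lag? Does a chemically unrelated secondary-nucleation inhibitor reduce it? Three positive answers support secondary origin. An early rise, scarcity after seeding and resistance to the second inhibitor support primary origin. Mixed answers leave the matter open.

Also add the antibody to an already aggregated mixture and recount both populations. If high-influx events disappear there, sensitivity to this antibody cannot identify a formation route.

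This reasoning rests on recombinant Aβ42, so let these controls establish which α-synuclein population is which.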